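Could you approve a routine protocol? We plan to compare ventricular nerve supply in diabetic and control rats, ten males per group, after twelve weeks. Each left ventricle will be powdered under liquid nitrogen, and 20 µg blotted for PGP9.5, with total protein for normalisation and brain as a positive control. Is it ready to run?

Your readout lets one protein speak for one cell type, in a tissue containing many. Markers earn their reputations in a few settings, and elsewhere may label cells that nobody examined. The antibody CC1, for instance, normally identifies the cells that insulate spinal nerve fibres, yet can also label neurons a day after injury in mice.

The other cells in your powder are mostly muscle. If they contribute much of the band, a serious neuropathy could pass for preserved innervation.

In mice they do: cardiomyocytes make PGP9.5, also called UCHL1, and on limited evidence supply about 70–85% of it in healthy myocardium. A homogenate blot therefore can't measure nerves there. I suspect the same in rats, though you would need denervated tissue to establish the share.

So amend the protocol first. Reserve matched pieces for sections, and co-stain PGP9.5 with cardiac troponin T for muscle and tyrosine hydroxylase for sympathetic fibres. Count only fibre-shaped profiles outside myocytes, divide their area by myocardial area, and compare one average per rat.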